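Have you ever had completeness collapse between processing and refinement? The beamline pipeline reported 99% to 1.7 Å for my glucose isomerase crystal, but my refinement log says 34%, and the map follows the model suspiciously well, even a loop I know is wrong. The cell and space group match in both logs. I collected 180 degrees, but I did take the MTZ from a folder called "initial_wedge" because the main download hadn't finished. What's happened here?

You've almost certainly refined against a partial dataset. Beamline pipelines often process the first few images for quick feedback, and "initial_wedge" sounds like just that. It would have the same cell and space group, while the 99% describes the full sweep.

That also explains the map. Refinement programs commonly fill missing reflections with calculated values in the 2mFo-DFc coefficients, so with two thirds missing, you're largely looking at your own model. Having so few observations also lets refinement overfit.

1. Confirm it by running mtzdump or phenix.mtz.dump on your file, and comparing its reflection count with the pipeline's unique total. Expect about a third. The log in that folder should also show a short image range.
2. Finish the download and take the final merged MTZ, checking its completeness yourself. If there isn't one, reprocess all 180 degrees with xia2 or XDS.
3. Sort out the free set. Copy your existing flags and extend them to the new reflections at about 5%, or use the established set if your starting model came from an isomorphous crystal.
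4. Restart from the model you had before this refinement, since the current one is overfitted. Run rigid body refinement, then about ten restrained cycles, and pick the waters afresh.
5. Delete the bad loop, refine again, and rebuild it into the difference density. Recheck any other edits you made using the old map.

If the full file also gives 34% in refinement, look at the input columns and limits. You may have selected a sparsely populated column, applied a sigma cutoff, or imported free flags that cover only the wedge, which can cause unflagged reflections to be dropped. Completeness by shell helps here: if it's full at low resolution and then vanishes, the refinement limit extends beyond the measured data.

You shouldn't need to recollect. Whenever a map looks too obliging, compare it with one calculated without filling missing reflections.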